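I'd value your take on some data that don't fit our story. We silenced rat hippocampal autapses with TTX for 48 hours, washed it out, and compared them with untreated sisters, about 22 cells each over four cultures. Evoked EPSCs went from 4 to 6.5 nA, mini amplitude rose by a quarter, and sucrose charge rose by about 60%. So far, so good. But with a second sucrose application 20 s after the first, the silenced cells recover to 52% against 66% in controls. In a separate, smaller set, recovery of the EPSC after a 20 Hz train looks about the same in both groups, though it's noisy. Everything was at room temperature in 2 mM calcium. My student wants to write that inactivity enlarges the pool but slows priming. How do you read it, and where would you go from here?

I wouldn't claim slower priming yet. With minis up 25%, a 60% rise in sucrose charge means only about 28% more vesicles, assuming unchanged mini kinetics. Refilling 52% of that pool gives 0.67 of a control pool, against 0.66 in controls. Both groups therefore appear to replace about the same number of vesicles in 20 s, and my reading is a larger pool without a matching increase in resupply. Fractional recovery is lower, but one interval can't establish a priming rate.

The main alternative is measurement bias, from incomplete depletion or poorer clamp of the larger currents. Sucrose itself can raise series resistance and shrink the second response, and even an equal rise would cost the silenced cells more because their currents are larger. The trains don't settle it, since they're noisy and recruit calcium-dependent refilling.

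First, reanalyse what you have. Divide each cell's sucrose charge by its mini charge, calculate vesicles recovered, and check that the pattern holds in each culture. Confirm that responses reach a plateau, and compare that plateau in vesicles per second as a rough second measure of supply.

Then record recovery at 2, 5, 10, 20, 60 and 120 s, with good series resistance compensation and a 5 mV step about 100 ms before each application. If resistance rises in your cells, check within each group whether recovery falls as peak sucrose current times that rise increases. Equal initial slopes in vesicles per second would support unchanged supply, while a lower slope after silencing would support your student. If shrinking the currents with a low dose of NBQX removes the difference, suspect clamp error. If only partial block with kynurenate does, suspect receptor saturation.

For now, I'd write that inactivity increases quantal size and estimated pool size, with lower relative recovery of sucrose charge but a similar estimated number of vesicles recovered at 20 s.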